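Flat cells derived from rat fat can stain for O4, a standard marker of the myelin-forming lineage, after receiving just one reprogramming factor, Sox10. They have not fully converted, so scoring O4 alone exaggerates success.

In mice, the genetic driver Atoh1-CreERT2 labels touch-sensing Merkel cells in skin, but can label mostly other cells in the mouth. Those respond to pressure too, and their signals get misassigned. In both cases, a label has travelled beyond the circumstances in which it meant one cell type.

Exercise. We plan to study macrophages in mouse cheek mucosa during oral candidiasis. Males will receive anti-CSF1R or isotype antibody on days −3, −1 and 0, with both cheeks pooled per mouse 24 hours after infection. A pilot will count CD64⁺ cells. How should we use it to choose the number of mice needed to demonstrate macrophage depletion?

Solution. The calculation would rest on a single imported definition of a cell type. Wherever other lineages meet that definition, they inflate the count and contribute their own responses. CD64 corresponds to O4, and the move into the cheek resembles taking the skin driver into the mouth. If another CD64⁺ population disappears, more mice will merely make a false claim of macrophage depletion more precise.

The neighbouring tongue gives grounds for suspicion. There, Langerin⁺ dendritic cells are CD64-high, and four days of blockade largely removes them during acute infection, while Langerin⁻ macrophage-like numbers hold roughly steady. That unexplained pattern has limited support, and the cheek may differ.

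Redesign the pilot first. Include trypsin in the digest to free intraepithelial cells, divide CD45⁺CD11c⁺MHCII⁺ cells by Langerin and CD11b, and distinguish incoming monocytes with Ly6C and CCR2. Add uninfected groups with and without blockade to measure resident loss. Then calculate group size from each subset's variation in absolute counts and the smallest loss that would matter.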